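Reconstitution asks whether purified proteins can assemble. Trimers of gephyrin, a synaptic scaffold, form no stable complex with shortened collybistin in buffer, but do with brain lipids. The lipids probably promote a contact between gephyrin molecules.

Antibody testing has a comparable gap. White blood cells engulf live malaria parasites at antibody doses too low for beads bearing the parasite's coat protein, possibly owing to the native coat's dense packing. Both stand-ins lack their natural surroundings, and make a real interaction look feeble.

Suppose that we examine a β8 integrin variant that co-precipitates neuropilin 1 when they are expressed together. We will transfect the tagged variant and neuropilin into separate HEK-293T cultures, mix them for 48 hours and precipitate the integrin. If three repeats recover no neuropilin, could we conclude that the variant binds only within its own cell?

The mixing test also changes the integrin's surroundings, leaving it unaccompanied like gephyrin without lipid. Normal β8 gives no detectable signal under these conditions either, so a healthy variant would be declared defective.

What β8 specifically needs is neuropilin in its own membrane before it captures a neighbour's copy. Transfect normal and variant integrin each with one neuropilin orthologue, and mix with cells expressing a second. Blot with an antibody specific to the second, including no-bait, empty-vector neighbour and combined-lysate controls. A defect is supported only if normal integrin recovers the neighbour's version and a comparable amount of variant recovers less.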